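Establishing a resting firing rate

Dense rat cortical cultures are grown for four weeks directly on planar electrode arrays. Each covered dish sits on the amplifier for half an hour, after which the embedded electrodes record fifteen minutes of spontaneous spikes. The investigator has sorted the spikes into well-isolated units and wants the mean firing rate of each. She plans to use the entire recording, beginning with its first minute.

The entire recording can be used. Early minutes need excluding when a patch pipette has just approached or sealed onto a neuron, because that mechanical stimulus starts a calcium wave that temporarily makes responding neighbors more excitable. Filling the pipette with bath solution offers no protection, and input resistance gives no warning, so even cell-attached logging should wait 5-10 minutes, ideally 10, after the last seal.

These neurons grew on their electrodes, and no pipette approached them. She should simply divide each unit's spike count by the full 900 seconds.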